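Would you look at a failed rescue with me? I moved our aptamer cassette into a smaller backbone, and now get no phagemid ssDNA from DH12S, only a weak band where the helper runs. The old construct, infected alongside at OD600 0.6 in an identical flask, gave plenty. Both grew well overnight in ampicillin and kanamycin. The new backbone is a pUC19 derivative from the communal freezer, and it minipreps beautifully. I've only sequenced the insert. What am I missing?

Your new backbone almost certainly lacks an f1/M13 origin. Plain pUC19 has none, so it minipreps well but only the helper gets packaged. Its M13 primer sites don't provide that function.

1. Check the map or get whole-plasmid sequencing, since freezer labels can mislead.
2. If the origin is missing, move the cassette into pUC118, pUC119 or pBluescript II, or add the f1 origin from your old construct. Its orientation determines which strand is packaged, so match the old arrangement relative to your aptamer.
3. If it is intact, retransform fresh DH12S and rescue two or three colonies alongside the empty backbone, to distinguish a bad clone from an insert effect.

Your control clears the helper and protocol, so keep using the old construct meanwhile.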